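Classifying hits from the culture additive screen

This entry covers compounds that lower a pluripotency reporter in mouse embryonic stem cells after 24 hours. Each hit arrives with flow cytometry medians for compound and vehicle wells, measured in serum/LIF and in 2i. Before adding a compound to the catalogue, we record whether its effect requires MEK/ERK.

1. Retest hits in cells adapted to serum/LIF plus 1 µM PD0325901 alone. Activity in 2i is inconclusive, because its CHIR99021 revives ERK phosphorylation roughly eight hours after feeding.
2. Blot phosphorylated and total ERK across 24 hours in both inhibitor media, with and without compound. Evidence across laboratories is mixed, so verify suppression locally.
3. Calculate 1 − (compound/vehicle) from background-subtracted medians within each medium, because baselines differ.
4. Record dependence if the effect disappears under sustained suppression, as Nanog autorepression does. Record independence only if it survives verified suppression.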